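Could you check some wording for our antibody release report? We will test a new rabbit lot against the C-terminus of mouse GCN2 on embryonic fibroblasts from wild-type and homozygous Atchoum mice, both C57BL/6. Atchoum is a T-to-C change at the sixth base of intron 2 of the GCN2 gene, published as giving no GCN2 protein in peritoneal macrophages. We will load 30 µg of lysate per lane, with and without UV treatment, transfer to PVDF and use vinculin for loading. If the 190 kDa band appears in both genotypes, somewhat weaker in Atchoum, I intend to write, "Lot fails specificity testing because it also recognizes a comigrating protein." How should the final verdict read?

That sentence depends on Atchoum fibroblasts containing no GCN2, so I need to consider how firmly the allele guarantees that. The sixth base of an intron contributes to donor recognition, but it lies outside the nearly invariant GT. The coding sequence is intact, and any correctly spliced transcript will make normal protein. How often a weakened donor gets used can vary with cell type, so undetectable protein in macrophages does not establish absence in embryonic fibroblasts.

What would leakage look like? I would expect a weaker band at 190 kDa, exactly the result proposed as a failure. An in-frame skipping product could also retain the C-terminal epitope, and a small deletion would be hard to resolve at that size. A comigrating protein underneath genuine GCN2 would give the same pattern, so I cannot separate a good lot from a bad one this way.

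Would the UV lanes settle it? UV activates GCN2, but this antibody reports total protein. A mobility shift might be suggestive, while an unchanged band would identify nothing. The shared C57BL/6 background makes strain differences an unlikely explanation. Thirty micrograms on PVDF is reasonable, and vinculin should reveal a loading imbalance, so I see no reason to alter the blot itself.

What I am missing is a sample that cannot make the epitope. Fibroblasts with that coding region deleted would provide it, since any band persisting there must be something else.

I would write, "Specificity inconclusive. The 190 kDa band is reduced but present in Atchoum fibroblasts, which may retain GCN2 from this splice-site allele. Release is deferred pending testing on knockout fibroblasts lacking the epitope-coding region." I am confident that this pattern would not justify failing the lot, although residual GCN2 in these cells remains an unproven risk.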